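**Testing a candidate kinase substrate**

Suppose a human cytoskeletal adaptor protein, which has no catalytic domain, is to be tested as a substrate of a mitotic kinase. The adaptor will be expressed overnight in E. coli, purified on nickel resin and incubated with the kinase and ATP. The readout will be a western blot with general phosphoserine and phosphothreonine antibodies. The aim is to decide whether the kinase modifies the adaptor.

A band after the reaction does not show when the phosphate was added. A eukaryotic protein lacking a kinase domain can emerge from E. coli with phosphate on serine, threonine and tyrosine, presumably put there by bacterial kinases. The evidence is confined to the plant protein AtUBP1b, so the adaptor needs its own test.

1. Divide one preparation between a complete reaction and a reaction lacking only the kinase. Run both on every blot, and in any later site mapping. This control matters most.
2. Incubate a separate 10 nmol of adaptor with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Anecdotally, calf intestinal and shrimp alkaline phosphatases make no visible difference.
3. Treat a known phosphoprotein in parallel to show that the enzyme and antibodies work.
4. Blot about 5 µg each of treated and untreated adaptor.
5. If the untreated lane is empty, continue with the no-kinase control, because the antibodies overlook tyrosine and some other sites.
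6. If treatment erases a band, the phosphate was real. Use the treated material, first removing or inhibiting the phosphatase so that it cannot undo the kinase's work.
7. If a band survives, use a Phos-tag gel or mass spectrometry to separate phosphate from antibody background.

Is the phosphatase certain to give a clean substrate? No. On blots that have not been quantified, it clears the serine and threonine signals from the lower of AtUBP1b's two bands, but the upper band stays reactive even with double the enzyme. Resistant phosphate, unfinished digestion and nonspecific binding are all possible explanations, and removal from tyrosine remains an open question.

Whether or not you pretreat, therefore, conclude that the kinase modifies the adaptor only if its lane rises above the matched no-kinase lane.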